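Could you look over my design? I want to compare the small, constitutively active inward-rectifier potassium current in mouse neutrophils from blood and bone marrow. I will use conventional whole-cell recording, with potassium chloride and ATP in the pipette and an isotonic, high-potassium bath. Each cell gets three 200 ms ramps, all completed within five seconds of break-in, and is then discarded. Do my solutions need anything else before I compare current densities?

Your solutions are fine. The usual worry with small cation currents in dialysed neutrophils is the swelling-activated anion current, which builds over the minutes following break-in, even in a mildly hypertonic bath. Long recordings therefore need precautions, and gluconate alone leaves some of it flowing.

Your last ramp ends within five seconds, before that current has developed, so you need neither an anion channel blocker nor perforated patch. Collect the three ramps, apply your normal leak correction, divide by cell capacitance, and compare the blood and marrow cells.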